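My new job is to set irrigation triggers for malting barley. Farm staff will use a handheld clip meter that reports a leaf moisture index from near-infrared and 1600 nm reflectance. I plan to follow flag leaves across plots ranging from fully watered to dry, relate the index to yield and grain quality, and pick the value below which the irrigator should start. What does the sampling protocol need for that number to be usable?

I must fix one leaf face for both setting and using the trigger. Durum flag leaves read wetter from below on 1600 nm indices, which I suspect reflects a structural difference between faces. If barley does likewise, a flipped leaf could delay watering. To find out, I'll scan both faces of about 20 leaves from each of the wettest and driest treatments, and compare the paired face gap with the treatment gap. I'll derive the trigger from recorded upper-face readings and put "upper face only" beside it on the staff card.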